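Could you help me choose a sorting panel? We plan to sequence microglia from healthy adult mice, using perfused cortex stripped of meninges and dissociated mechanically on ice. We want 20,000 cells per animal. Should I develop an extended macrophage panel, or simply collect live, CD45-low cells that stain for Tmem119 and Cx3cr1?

Most people would worry about genes induced by warm digestion, but your preparation stays cold.

I paused instead over letting two markers define a cell type. Specificity holds only among the alternatives examined, so unfamiliar material can bring false matches. An antibody that recognises only doubly phosphorylated myosin light chain in native samples, for instance, also detects a singly phosphorylated mutant on blots.

Your pair has such a limit. Lung interstitial macrophages express both genes, and when these drive a diphtheria toxin receptor, injected toxin removes the lung cells at roughly a tenth of the dose shown to reduce microglia. That work needs a body-wide expression screen, low doses and early harvests.

But the trouble requires another positive population to be available for selection. Your sorter will see only healthy adult cortex, the very setting in which Tmem119 is established as distinguishing microglia from other macrophages. Use the simple panel and collect your 20,000 cells.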